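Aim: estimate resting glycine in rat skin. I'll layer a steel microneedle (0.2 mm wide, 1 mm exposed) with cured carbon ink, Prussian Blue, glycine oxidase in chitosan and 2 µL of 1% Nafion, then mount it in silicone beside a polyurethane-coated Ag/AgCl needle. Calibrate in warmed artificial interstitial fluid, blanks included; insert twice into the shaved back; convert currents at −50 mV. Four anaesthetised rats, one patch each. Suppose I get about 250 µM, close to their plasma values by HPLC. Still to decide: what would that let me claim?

Glycine oxidase generates hydrogen peroxide, which Prussian Blue reduces at −50 mV, a potential at which ascorbate and urate contribute little. Nafion covers the enzyme and helps exclude anions and proteins. Converting current to concentration assumes that these layers behave in skin much as they did during calibration.

Could insertion scrape or foul them enough to mislead me? Losing enzyme or gaining a protein film would usually lower the response, while torn Nafion could raise it. However, the carbon is cured, the enzyme is entrapped and overcoated, and two brief insertions allow little time for wear or fouling. Serious damage should also vary between patches and tend to make the second reading disagree with the first. More tellingly, glycine passes readily between plasma and interstitial fluid, so I expect similar resting levels, and HPLC supplies that comparison independently. For badly damaged sensors to match it, their errors would have to offset a real skin–plasma difference across four separate patches. A modest sensitivity change is possible, but would not overturn an approximate estimate.

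I could therefore claim that resting glycine in the dorsal skin interstitial fluid of anaesthetised rats is about 250 µM, close to plasma, and that the patch gives a credible resting estimate in vivo. I'll average the two insertions per animal and report the mean and spread for four rats beside their paired HPLC values.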